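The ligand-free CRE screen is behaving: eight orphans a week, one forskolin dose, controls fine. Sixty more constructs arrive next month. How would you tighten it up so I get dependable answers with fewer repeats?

Put the effort into consistent transfection, usually the main source of repeats. Prepare and normalise all sixty plasmids the same way, use master mixes, and test three DNA amounts, say 5, 15 and 50 ng per 96-well, topped up with vector. A graded effect is more convincing than a single point.

Run triplicates at zero, submaximal and high forskolin (try 0, 5 and 50 µM, calibrated in your cells), including earlier negatives. Low background favours detecting Gs and high favours Gi, so a receptor activating both can look flat at one dose despite good controls.

Put matched vector and known constitutively active Gs and Gi receptors on every plate. Include a weakly driven Renilla control, and watch its raw counts, since toxicity can mimic Gi activity.

Set hit thresholds from vector scatter at each dose, run everything on two separate days, and repeat only disagreements. Confirm Gi hits with pertussis toxin, adding Gαs/olf knockout cells if the direction reverses with forskolin. Check surface expression before reporting no detectable Gs or Gi activity.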